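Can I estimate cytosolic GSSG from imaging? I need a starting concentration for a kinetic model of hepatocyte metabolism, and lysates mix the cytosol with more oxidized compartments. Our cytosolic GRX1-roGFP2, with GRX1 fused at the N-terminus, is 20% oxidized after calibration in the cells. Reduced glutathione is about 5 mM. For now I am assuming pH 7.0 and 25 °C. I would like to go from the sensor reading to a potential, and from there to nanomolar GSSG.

**Best answer:** You can, provided the cytosolic sensor has equilibrated with glutathione, but the answer depends exponentially on the midpoint you choose. Use about −290 mV for your fusion. The commonly quoted −280 mV describes free roGFP2 and would roughly double your GSSG estimate. Glutaredoxin cannot shift an equilibrium by catalysis, yet fusing it on can change the sensor's own disulfide stability.

First obtain the potential from the oxidized fraction:

E = −290 + 12.85 ln(0.20/0.80) ≈ −308 mV

Then use glutathione's standard potential of −240 mV at pH 7.0, with molar concentrations:

[GSSG] = [GSH]² × exp[(E + 240)/12.85]

That gives about 130 nM, whereas the borrowed midpoint gives about 280 nM. At another pH, subtract 59.16 × (pH − 7) mV from both the sensor's and glutathione's standard potentials.

The fusion's midpoint is not widely confirmed. Before fixing your model parameter, titrate your construct beside free roGFP2 in degassed DTT redox buffers (−323 mV standard potential, pH 7.0, 2–3 hours), and fit its half-oxidation point. Record the midpoint and pH with the model.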